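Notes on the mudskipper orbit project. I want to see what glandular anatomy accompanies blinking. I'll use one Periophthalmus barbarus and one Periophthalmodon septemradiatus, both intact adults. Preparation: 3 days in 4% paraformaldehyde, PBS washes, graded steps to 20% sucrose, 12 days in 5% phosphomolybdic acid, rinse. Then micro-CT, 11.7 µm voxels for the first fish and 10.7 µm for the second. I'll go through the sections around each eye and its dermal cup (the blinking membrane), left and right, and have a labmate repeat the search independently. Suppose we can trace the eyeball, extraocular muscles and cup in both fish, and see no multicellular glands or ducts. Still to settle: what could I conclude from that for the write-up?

An absence only counts if the scans could have shown the structure, so I need to ask whether resolution or contrast could hide a gland. At 11–12 µm per voxel, a feature needs to be roughly 30–50 µm across to be recognised reliably. A discrete lacrimal or Harderian-type gland serving an eye several millimetres wide should measure hundreds of micrometres or more, and so span tens of voxels. A fine duct could escape notice, but the gland feeding it should be obvious.

Phosphomolybdic acid binds soft tissue well, and glandular tissue should take it up. It penetrates slowly, but tracing the extraocular muscles and cup would show that stain reached the relevant depth and that small neighbouring tissues can be told apart. Searching both orbits with a second, independent observer also makes a simple oversight unlikely. The scans are therefore adequate for the kind of gland I am looking for.

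Individual mucous cells and tiny clusters within the epithelium are below this scale, so the result says nothing against secretion from the skin. Epidermal mucus and water from the surroundings remain plausible sources of the film on the eye. With one adult per species, I will describe what these specimens show, although a whole organ is unlikely to vary between present and absent among normal adults. Agreement between two genera adds support.

For the write-up, I can conclude that contrast-enhanced micro-CT revealed no discrete multicellular glands or associated ducts around the eye or dermal cup in either specimen, despite resolving the surrounding soft tissues. This supports the interpretation that these mudskippers blink without the specialised tear glands that accompany blinking in many tetrapods.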